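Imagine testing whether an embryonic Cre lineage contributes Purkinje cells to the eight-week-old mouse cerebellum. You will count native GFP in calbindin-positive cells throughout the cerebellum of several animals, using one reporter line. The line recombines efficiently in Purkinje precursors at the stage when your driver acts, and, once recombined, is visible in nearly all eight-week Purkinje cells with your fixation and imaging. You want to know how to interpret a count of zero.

**1. When can an unlabelled population mislead a fate mapper?**

It can mislead when the reporter might fail to recombine or be seen in those cells. For example, native CAG-CAT-EGFP fluorescence misses olfactory receptor neurons in four-week-old P0-Cre mice, whereas amplified ROSA26-lacZ staining shows some. Such results vary from lab to lab, so an unvalidated negative warrants checking your own material and adding a ROSA26-targeted reporter with antibody detection.

**2. Does that concern apply to these Purkinje cells?**

No. The reporter is known to recombine at the relevant stage and to be detectable in the relevant cells, at the scoring age and under your conditions. An early ubiquitous Cre control alone would have left later recombination untested, but here both requirements are met.

**3. How should you proceed?**

Keep the single reporter, use Cre-negative tissue to define background, and sample across lobules and animals as planned. If the count is zero, report that this Cre lineage makes no detectable contribution to Purkinje cells at eight weeks.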